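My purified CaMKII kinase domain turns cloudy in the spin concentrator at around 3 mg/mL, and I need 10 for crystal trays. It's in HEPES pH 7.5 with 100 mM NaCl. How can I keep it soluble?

My first move would be to raise the NaCl to 300 mM and add 5% glycerol and 1 mM TCEP before concentrating, since low salt is the likeliest culprit. Spin out the existing precipitate first, as it can seed more.

- To check the salt, bring a little cloudy sample to 500 mM NaCl. Clearing, compared with a sample given the same volume of your current buffer, suggests reversible self-association.
- Protein may be overconcentrating at the membrane. Spin at about 2,000 g in five-minute bursts, mixing gently between them.
- The empty kinase may need a ligand. Try 1 mM ADP or AMP-PNP with 5 mM MgCl2, or a slight molar excess of an inhibitor such as staurosporine, added while the protein is dilute. Use Bradford afterwards, as these interfere at 280 nm.
- The pH may be near your construct's pI. Calculate it and move at least one unit away.

Test these on small portions, comparing soluble protein after a hard spin. If none is enough, add 50 mM each of arginine and glutamate, and use gel filtration to remove aggregates.

You may not need 10 mg/mL, either. Set a screen at the highest concentration that stays clear, and if roughly a third to half of the drops precipitate, you're in a useful range.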